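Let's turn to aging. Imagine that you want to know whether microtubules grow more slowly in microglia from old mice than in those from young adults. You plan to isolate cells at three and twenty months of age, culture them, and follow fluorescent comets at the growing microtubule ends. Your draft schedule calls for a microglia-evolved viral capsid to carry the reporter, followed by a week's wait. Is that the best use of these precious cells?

A quick yes would treat that week as unavoidable, when microglia do not all resist ordinary AAV or express it slowly. In neonatal mouse microglia grown with serum and CSF-1, single-stranded AAV-DJ, straight from a catalogue, produces enough plus-tip eGFP for tracking in two days, although results differ between labs.

The speed might come from the capsid, or young cells in serum might simply accept many capsids. Your cells are adult, so treat the approach as untested for them and pilot it at both ages.

Give a few wells AAV-DJ carrying CBh-driven plus-tip eGFP at an MOI of 5 × 10^4. Leave others untreated, and give a third set 5 µg/mL LPS to show what activation looks like. At 48 hours, count fluorescent and surviving cells, film comets, and measure Nos2, Ptgs2 and Il1b. A pass means trackable comets in cells as healthy and quiet as the untreated ones. After a failure, try another dose or lot before returning to the specialized capsid. So spend your first preparation on that pilot, and adopt the two-day schedule once both ages pass.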